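Metabolite profiling aims to measure the small molecules in plasma by turning them into ions for a mass spectrometer. Plasma also supplies sodium, which probably obstructs that conversion. Remove most of it, and some polar amino acids give larger peaks without being any more abundant.

An enzyme assay for oxidised glutathione in blood can read about half the true value when samples are extracted with dichloromethane and standards are not. Traces of solvent probably slow the enzyme. Both measurements depend on what else arrives with the target.

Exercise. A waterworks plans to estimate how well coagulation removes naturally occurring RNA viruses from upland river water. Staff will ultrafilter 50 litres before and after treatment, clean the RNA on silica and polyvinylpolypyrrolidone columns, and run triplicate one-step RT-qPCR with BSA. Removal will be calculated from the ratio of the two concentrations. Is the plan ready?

Solution. Humic substances that survive cleanup correspond to the sodium and solvent, and the RT-qPCR is the step they impede. Raw water probably supplies more, so its count would fall further and removal would be understated. Treated water can inhibit too, so we cannot assume that either count is sound. Processing standards identically, which corrects the glutathione bias, cannot supply each water's own inhibitors.

The mix needs attention first. BSA alone may offer a cycle or less, while T4 gene 32 protein can offer roughly five to eight. Include it at 25 ng/µL with 400 ng/µL non-acetylated BSA. Because experience elsewhere is mixed, test with and without it, spiking target RNA into both kinds of extract and into pure water. Allow for native target, and calculate removal only once both delays are within two cycles, diluting if necessary.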